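Someone extracting worm RNA would assume that a good yield means a good sample. Yet slow, warm digestion of the cuticle can fragment the RNA without reducing its amount, probably because nucleases act before they are inactivated.

Likewise, cooling a DNA-copying reaction to digest spare primers lets the still-active polymerase Dpo4 build them into digestion-resistant dimers. Removing it first prevents this. Both procedures leave time for unwanted reactions.

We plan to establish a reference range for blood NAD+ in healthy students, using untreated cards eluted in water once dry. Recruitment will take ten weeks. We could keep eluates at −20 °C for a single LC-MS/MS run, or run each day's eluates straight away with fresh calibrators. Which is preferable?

The single run leaves unquenched mixtures waiting, free to lose some components and gain others. Blood enzymes probably persist as the nucleases do, but create product like the polymerase. NAD+ falls on cards, whereas in frozen water eluates it can increase about 1.5- to 2.7-fold. Early recruits would inflate the range, making healthy people tested fresh look low. Conversely, a patient's high stored reading could not exclude deficiency. Choose daily runs.

1. Elute in water with labelled standard and analyse immediately.
2. If a run is postponed, add two volumes of acetonitrile, to 67%, before freezing. Collecting on guanidinium-coated cards also prevents the rise.
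3. Accept stored extracts only for durations validated at 85–115% of fresh values.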